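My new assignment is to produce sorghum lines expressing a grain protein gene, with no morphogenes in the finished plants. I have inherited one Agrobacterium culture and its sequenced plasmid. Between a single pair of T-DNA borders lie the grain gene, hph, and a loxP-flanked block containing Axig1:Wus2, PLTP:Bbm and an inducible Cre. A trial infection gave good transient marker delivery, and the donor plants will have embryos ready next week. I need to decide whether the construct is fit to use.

The Axig1 promoter on Wus2 makes me pause, so I should recall when it causes trouble. That happens when the trait and the morphogenes arrive in separate cultures. The desired cells then have no Wus2 cassette and rely on protein from their neighbours. A weak promoter may not provide enough, and I would want PLTP instead.

My map shows everything on one T-DNA. A cell that receives the complete insert makes its own WUS, and that same cell regenerates. Nothing has to reach a neighbour, and the morphogenes will be removed afterwards by Cre. This is the job that Axig1:Wus2 is known to do, so I have no reason to rebuild the plasmid.

I will infect next week as planned, let somatic embryos form, induce excision according to our usual protocol and regenerate under hygromycin selection. Then I will use PCR to confirm that the grain gene is present and the morphogene block has gone. I will count independent events from the first batch to decide how many more embryos I need.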